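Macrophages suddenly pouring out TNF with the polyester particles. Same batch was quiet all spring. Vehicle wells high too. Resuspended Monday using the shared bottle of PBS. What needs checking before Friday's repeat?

My bet is endotoxin or microbial growth in the shared PBS. High vehicle wells point away from the polymer, assuming they received the same PBS. Set that bottle aside, warn its other users, and treat Monday's suspension as contaminated. Endotoxin sticks to particles, and washing, filtering or ordinary autoclaving won't reliably remove it, so resuspend an untouched dry aliquot in unopened, endotoxin-tested PBS.

Next likeliest is something all the wells share, particularly a new bottle of medium, serum or M-CSF. After that come the cells themselves, through mycoplasma, rough harvesting or a new thaw or donor. If you had untreated wells, look at those first: quiet ones implicate the PBS, while high ones implicate the medium or cells. Check the ELISA blanks and standards against spring's too, in case the background has risen.

One small plate today should settle it. Compare medium alone, suspect PBS, fresh PBS, Monday's suspension and freshly resuspended particles, with 10 ng/mL LPS as the positive control. Add a set in entirely fresh medium, match the vehicle volumes, and collect for TNF at four to six hours. If only the suspect PBS and Monday's suspension are high, you have your answer. If only fresh medium quiets the cells, replace the medium and supplements. If everything is high, test for mycoplasma and start new cells.

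If you have an LAL or recombinant factor C kit, test both PBS bottles and the particles, including a spiked particle sample because they can interfere. Aim for under about 0.05 EU/mL in the well. A negative result doesn't exclude other microbial products, so trust the cells if the two disagree.

Go ahead Friday if fresh vehicle is back at baseline and LPS responds normally. If Monday's suspension was the last of the batch, postpone and make more. From now on, keep your own single-use PBS aliquots for macrophage work.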